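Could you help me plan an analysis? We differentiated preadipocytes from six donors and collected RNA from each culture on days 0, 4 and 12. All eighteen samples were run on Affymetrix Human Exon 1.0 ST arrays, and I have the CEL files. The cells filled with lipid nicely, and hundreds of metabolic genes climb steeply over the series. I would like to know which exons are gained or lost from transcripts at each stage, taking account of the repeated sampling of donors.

Those steeply climbing genes deserve attention first. Subtracting gene signal from exon signal removes induction only if both respond equally. IterPLIER gene estimates tend to move further than PLIER exon estimates, so that pairing would make induced genes appear to skip exons and repressed genes appear to include them. Matching by donor cannot correct this.

1. Run `apt-probeset-summarize -a rma` twice on all the arrays, with core probesets (`-s`) and then core meta-probesets (`-m`). Both outputs are already log2.
2. Add `-a dabg` and antigenomic background probes to the exon run. An exon is present on a given day if p < 0.05 in at least three donors.
3. For each contrast, retain uniquely hybridizing exons present on either day, in genes with at least half their exons present on both.
4. Compute exon minus gene per array, and test its change within donors. The mean change is the splicing index.

Plot that index against gene log2 fold change for every contrast, expecting almost no correlation. Then confirm your chosen exons by RT-PCR.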